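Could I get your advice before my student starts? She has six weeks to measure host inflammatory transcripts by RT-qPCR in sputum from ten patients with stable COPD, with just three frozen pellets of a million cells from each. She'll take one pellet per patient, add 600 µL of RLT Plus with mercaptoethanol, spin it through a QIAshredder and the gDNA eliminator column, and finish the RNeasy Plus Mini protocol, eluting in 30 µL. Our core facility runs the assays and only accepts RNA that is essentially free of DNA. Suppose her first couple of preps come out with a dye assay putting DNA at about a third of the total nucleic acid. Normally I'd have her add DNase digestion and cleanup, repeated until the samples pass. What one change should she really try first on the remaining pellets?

Let's first ask where that DNA could come from. A million human cells hold about 6 µg, comfortably within what the eliminator column is designed for, so overloading is unlikely and splitting the pellet should gain little. But COPD sputum is usually rich in neutrophils, which contain little RNA. If we assume a yield of 200 ng of RNA, the contaminant is about 100 ng. That is too much for the usual slight response of a DNA dye to RNA, but it is only about 2% of the host DNA, so some leakage remains possible.

That count leaves out the bacteria, though. At a typical 5 fg per genome, 100 ng takes twenty million organisms, or twenty per host cell, and more if recovery is poor. Can we exclude that? Even stable COPD sputum can carry tens to hundreds of millions per mL, they can pellet with the cells, and they were not included in the cell count.

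They also have a plausible route past the column. RLT Plus readily opens human cells but opens tough bacteria incompletely, and a QIAshredder mainly reduces viscosity. DNA still inside a cell wall cannot bind the eliminator, and it could be released later, during the washes or elution. A second eliminator pass would miss it for the same reason.

Would DNase solve it anyway? It should remove exposed DNA from either source, but enclosed DNA may be protected, which could commit us to repeated rounds. If each cleanup recovers, say, 70%, three rounds leave about a third of our RNA, with more opportunity for degradation. With so few pellets, we would rather make the existing removal step work. Breaking the bacteria first does that, and their DNA adds little to the column's load. It will release some bacterial RNA too, which human-specific assays normalized to host genes should tolerate.

I would have her bead-beat the pellet in the RLT Plus with mercaptoethanol before the eliminator column, using fine beads in short, cooled bursts. I am moderately confident, since the bacterial origin is an inference. Have her try it on a second pellet from a patient whose prep failed, comparing DNA fraction and host transcript Cq before committing the rest.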